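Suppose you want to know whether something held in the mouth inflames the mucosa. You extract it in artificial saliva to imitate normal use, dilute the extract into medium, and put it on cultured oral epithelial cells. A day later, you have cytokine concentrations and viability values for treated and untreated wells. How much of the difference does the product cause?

You cannot tell until you measure saliva alone. At 5–20%, even a salts-only recipe can drive IL-8 up with dose in primary monolayers, perhaps 15-fold, and viability will give no warning. Three-dimensional tissues seem largely spared that rise, although other markers can shift, and recipes differ. The evidence is limited, so titrate blanks against every endpoint yourself. Divide blank by untreated control, and pick the recipe, percentage and model that together stay within a tolerance fixed in advance. Then hold saliva constant and divide each product response by its matched blank.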